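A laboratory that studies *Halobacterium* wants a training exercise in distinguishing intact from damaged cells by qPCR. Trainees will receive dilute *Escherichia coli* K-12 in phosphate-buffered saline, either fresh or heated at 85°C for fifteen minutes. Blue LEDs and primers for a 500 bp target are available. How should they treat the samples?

**Model answer.** Propidium monoazide (PMA) blocks amplification from damaged cells, but like any externally applied agent, it underreports if a surrounding structure bars its way. That requires a barrier which persists after killing. The S-layer of *Halobacterium* is probably one, and brine also weakens the dye, hence that organism's need for EDTA in 2 M NaCl with 15% sucrose and a long amplicon.

These cells are K-12 in mild saline. They have no S-layer, and such heating disrupts both their membranes, so standard treatment works.

Split each sample, add about 50 µM PMA to one half, incubate ten minutes in darkness, and illuminate. Extract and amplify both halves, expecting little shift for fresh cells and a large delay for heated ones.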